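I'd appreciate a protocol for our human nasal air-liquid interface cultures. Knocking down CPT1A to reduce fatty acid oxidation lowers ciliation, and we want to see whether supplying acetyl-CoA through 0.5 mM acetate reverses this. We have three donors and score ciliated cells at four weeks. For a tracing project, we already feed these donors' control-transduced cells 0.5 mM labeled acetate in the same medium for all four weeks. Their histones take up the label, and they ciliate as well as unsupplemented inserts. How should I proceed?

A standard rescue will serve you well. It breaks down when the additive itself prevents differentiation, which acetate and citrate can do to airway cells at 5 mM, leaving no room to see a benefit. Your tracing cultures already answer that concern. The same donors ciliate normally through the full exposure at your intended dose, and the label shows that acetate feeds the acetyl-CoA used on histones.

1. For each donor, prepare control and CPT1A knockdown inserts, each with and without 0.5 mM acetate. Give unsupplemented inserts equivalent sodium chloride and bring all media to the same pH.

2. Verify the knockdown and fix a baseline insert at airlift. Start acetate that day and renew it at every feed.

3. At four weeks, count ciliated cells in randomly chosen fields, blind to treatment. Combine fields and inserts into one value per donor and condition.

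4. Take logs and average across donors. Calculate recovery as (supplemented knockdown − unsupplemented knockdown)/(unsupplemented control − unsupplemented knockdown). Since your dose does not depress control ciliation, a full bypass should score about one. Show the individual donors and a confidence interval.

5. Measure histone acetylation in companion inserts to learn whether the knockdown lowers it and whether this amount of acetate brings it back.

Restored ciliation would support the idea that the knockdown leaves cells short of acetyl-CoA. Persistently poor ciliation with restored acetylation would be real evidence against a cytosolic shortage as the sole cause. If acetylation stays low, the dose has not replaced enough to decide. None of these outcomes speaks directly to the mitochondrial pool.

Experience with these manipulations varies between laboratories, so recheck the supplemented controls if you change donors, medium or dose. With your present conditions, you can start at the next seeding.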